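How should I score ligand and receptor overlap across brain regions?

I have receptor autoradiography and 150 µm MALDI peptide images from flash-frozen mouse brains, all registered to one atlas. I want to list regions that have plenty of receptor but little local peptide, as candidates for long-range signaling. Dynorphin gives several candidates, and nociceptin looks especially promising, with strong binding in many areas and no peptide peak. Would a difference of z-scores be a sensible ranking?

Any score will mislead you until those blanks can be trusted. Peptidases survive flash-freezing and probably resume cutting when sections thaw onto the slide. Nociceptin can drop below detection altogether, and losses are uneven across regions, which creates exactly the mismatches you are seeking.

Repeat the peptide imaging with new, heat-stabilized brains, keeping unheated tissue for receptor binding. Bring a conductive stabilizer to 95 °C beforehand. Seal the intact fresh brain in its holder, pull the vacuum, and launch the structure-preserving fresh-tissue cycle within sixty seconds of decapitation, holding that interval constant. After the complete cycle, freeze it and store it at −80 °C. Many intact peptides should give about two to six times the signal. Allow for slight dorsoventral flattening during registration.

The supporting evidence is limited, so verify the effect against frozen-only mice. Within each region, dynorphin A(1–8) should increase as its (2–8) fragment decreases. Then rank regions by receptor z-score minus peptide z-score.

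Without a stabilizer, map only abundant peptides, report fragment-to-parent ratios, and never count an undetected peptide as absent.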